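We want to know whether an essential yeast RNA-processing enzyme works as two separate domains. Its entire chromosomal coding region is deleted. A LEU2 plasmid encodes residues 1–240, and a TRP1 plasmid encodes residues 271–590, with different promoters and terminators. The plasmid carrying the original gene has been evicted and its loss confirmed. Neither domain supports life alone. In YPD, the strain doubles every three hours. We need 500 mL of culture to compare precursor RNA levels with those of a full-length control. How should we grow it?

The choice of medium follows from asking which cells will be in the flask when the RNA is extracted.

Begin with plasmid loss. A daughter cell that misses either plasmid lacks an essential domain and soon stops dividing. The growing population therefore keeps both coding regions, even in rich medium.

Next, ask whether a cell could escape that requirement. This can happen when two fragments share a stretch of coding sequence. Recombination there can rebuild the whole gene, making the second plasmid dispensable. If the rebuilt strain doubles in time Tr and the split strain in time Ts, their ratio multiplies by 2^[t(1/Tr − 1/Ts)] over time t. The RNA would then look misleadingly normal, which is why such strains need selection for both markers throughout growth.

That expression multiplies a number of cells with a rebuilt gene, so consider how any could arise here. One fragment ends at residue 240 and the other begins at 271. They have no coding sequence in common, and the DNA for the thirty residues between them is absent from the strain. Even an exchange between vector backbones cannot supply it. There are no such cells to enrich, and ordinary growth in YPD is appropriate.

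1. Inoculate YPD starters from several independent colonies of each strain, and grow them at 30°C.
2. Calculate the main culture time. Exponential growth gives final OD = starting OD × 2^(t/Ts), so t = Ts × log2(final OD/starting OD).
3. Inoculate 500 mL of YPD at OD600 0.025. Reaching 0.8 takes five doublings, or about fifteen hours.
4. Grow the control in the same medium, timing it from its own doubling time.
5. Harvest both in logarithmic phase, extract RNA identically, and compare the ratios of precursor to mature RNA.

The difference can be read as the effect of expressing these two domains in place of the intact enzyme.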